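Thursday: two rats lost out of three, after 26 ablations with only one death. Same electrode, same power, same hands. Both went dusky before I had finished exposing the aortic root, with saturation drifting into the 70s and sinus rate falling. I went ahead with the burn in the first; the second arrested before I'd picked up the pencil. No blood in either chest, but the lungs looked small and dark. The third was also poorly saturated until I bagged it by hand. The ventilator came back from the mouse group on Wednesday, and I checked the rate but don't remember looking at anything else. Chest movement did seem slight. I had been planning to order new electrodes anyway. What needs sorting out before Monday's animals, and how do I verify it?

The ventilator is almost certainly still set up for mice. Slight chest movement, small dark lungs and improvement with bagging all indicate underventilation. Trouble began before any burn, so new electrodes won't help.

1. Photograph the settings, then check tidal volume. A mouse gets about 0.2 mL, whereas a rat needs 6 to 8 mL/kg, roughly 2 to 2.5 mL at 300 g, at 70 to 90 breaths per minute. Check the mode, pressure limit and whether a smaller cylinder was fitted, which would make the scale misleading.
2. Look for leaks or swapped hoses. Trace the circuit, confirm oxygen flow, then occlude the outlet with a manometer attached. Pressure should rise promptly.
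3. Restore 2 to 3 cmH2O PEEP, since lungs collapse without it once the chest opens. If you use a water trap, check that the expiratory line sits 2 to 3 cm deep.
4. Measure actual delivery by collecting output in an inverted, water-filled cylinder, with the expiratory limb clamped. Twenty 2 mL breaths should give about 40 mL. Around 4 mL indicates mouse settings or hardware. If output is correct at the machine but low at the tube connector, the circuit leaks. Unclamp afterward, and confirm chest rise in a fresh cadaver if available.

On Monday, ventilate the first rat for five to ten minutes before cutting. You want bilateral chest rise, saturation of at least 95%, a steady heart rate and peak pressure around 10 to 15 cmH2O. If saturation falls, stop and bag with oxygen. Prompt improvement implicates the ventilator or circuit. Otherwise, check for a displaced or plugged tube and excessive anesthetic. Don't burn until oxygenation is restored, and borrow a ventilator or postpone if yours fails the bench test.

Report the deaths to your vet, have the survivor examined, and flag its data for hypoxia. A card of rat settings taped to the machine, checked after every loan, should prevent a repeat.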